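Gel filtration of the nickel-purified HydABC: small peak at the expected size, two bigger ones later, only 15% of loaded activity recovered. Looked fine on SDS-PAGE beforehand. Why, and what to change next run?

The complex is probably coming apart, with the later peaks being subcomplexes or free subunits. SDS-PAGE shows that the subunits are present, but not that they are assembled. Run each peak on a gel, then assay them separately and recombined. Different subunit patterns support dissociation, and a gain on mixing is strong evidence, although no gain does not exclude it.

1. Dilution or the buffer separated the subunits. Load a more concentrated sample, run it straight after the nickel step, and try 50 mM Tris or HEPES at pH 7.5 to 8 with 150 mM NaCl and 5 to 10% glycerol.

2. Flavin washed out. HydB can lose its FMN, which hurts NAD-dependent activity much more than viologen activity. Try adding it back, and include 5 to 10 µM in the running buffer.

3. Oxygen damaged the clusters. Suspect this if viologen activity is also lost and an aliquot held in column effluent dies faster than the load. Equilibrate with at least two column volumes of anoxic buffer containing 2 mM DTT, and use PEEK tubing.

4. The nickel column enriched excess tagged subunit. This would explain a late peak, though not the lost activity. Reinject the intact peak: if it splits again, dissociation is real.

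Next run, make the first three changes together and keep some load aside as a time-matched control. If recovery stays poor, simply desalt the nickel eluate, or use a Strep tag for better purity in one step.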